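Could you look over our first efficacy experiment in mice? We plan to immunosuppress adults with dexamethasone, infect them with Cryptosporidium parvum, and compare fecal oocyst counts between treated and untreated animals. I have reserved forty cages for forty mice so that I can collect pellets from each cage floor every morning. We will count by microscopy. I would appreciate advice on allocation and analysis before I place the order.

Forty cages for forty mice means every control lives alone, and that can markedly weaken this infection. Expect perhaps 55–60% to shed, compared with 90–95% in fours, and much lower counts. You could lose more power than independence gains you.

Use cages of four throughout, randomizing five cages to each arm from one shipment. Mark the animals and, on each sampling day, put each in a clean beaker for about ten minutes to obtain its pellets.

Pilot that arrangement first, because the effect's size rests on limited evidence. Calculate the independent sample size from the pilot, multiply by 1 + 3ρ for several plausible within-cage correlations ρ, and add cages as needed. If isolation is compulsory, check power with only 40% shedding and far lower output.

Average each animal's counts, including animals that never shed, take log(mean + 1), and compare cage means. Confirm adequate control shedding before interpreting efficacy, and verify some positive and negative samples by flow cytometry. Report housing and any changes in group size.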